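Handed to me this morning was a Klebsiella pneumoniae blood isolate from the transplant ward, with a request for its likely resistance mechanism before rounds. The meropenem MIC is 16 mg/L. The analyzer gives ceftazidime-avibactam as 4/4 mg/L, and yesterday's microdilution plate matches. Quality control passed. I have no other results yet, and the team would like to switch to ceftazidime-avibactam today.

I favor KPC, OXA-48-like, or ESBL or AmpC with porin loss, but I'll write "less likely, not excluded" for metallo-β-lactamases. My matching MICs can't settle this, since both media may hold too little zinc for a working enzyme to produce resistance. Nor can I assume that susceptible carriers are rare here, because rates differ among collections.

I'll request NDM, VIM and IMP PCR before the switch. If it's positive, I'll warn the team against trusting the MIC. Then I'll test meropenem inactivation with and without EDTA before blaming zinc, as the gene could be truncated.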